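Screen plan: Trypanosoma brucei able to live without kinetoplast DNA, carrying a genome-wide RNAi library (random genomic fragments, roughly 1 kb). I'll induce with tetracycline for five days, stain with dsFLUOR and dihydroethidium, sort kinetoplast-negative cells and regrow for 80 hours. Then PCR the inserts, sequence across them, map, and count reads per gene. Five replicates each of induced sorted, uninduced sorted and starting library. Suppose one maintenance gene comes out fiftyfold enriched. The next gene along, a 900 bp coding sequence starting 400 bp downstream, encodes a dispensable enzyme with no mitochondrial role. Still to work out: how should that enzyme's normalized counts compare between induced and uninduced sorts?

Knocking down the enzyme won't cause kinetoplast loss, but selection acts on whole inserts, and these are longer than the 400 bp gap. A 1 kb fragment could carry 200 bp of the maintenance gene, the gap and 400 bp of the enzyme. It would silence the maintenance gene and be enriched, and because I sequence across inserts, its reads would count towards both genes. Fragments reaching only the maintenance transcript's 3′ UTR could do the same.

With even library coverage, roughly 15–35% of the enzyme's starting reads would come from such fragments. Enriching that share fiftyfold gives roughly seven- to eighteenfold overall, depending on the actual clones and UTR length. Replicates will reproduce this because they share the library.

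The signature will be reads piled at the end nearest the true hit, with no enrichment of enzyme-only inserts. I'll inspect fragment boundaries and test each gene with its own non-overlapping RNAi construct.

The enzyme should come out clearly higher in induced sorts, roughly tenfold, as a false hit.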